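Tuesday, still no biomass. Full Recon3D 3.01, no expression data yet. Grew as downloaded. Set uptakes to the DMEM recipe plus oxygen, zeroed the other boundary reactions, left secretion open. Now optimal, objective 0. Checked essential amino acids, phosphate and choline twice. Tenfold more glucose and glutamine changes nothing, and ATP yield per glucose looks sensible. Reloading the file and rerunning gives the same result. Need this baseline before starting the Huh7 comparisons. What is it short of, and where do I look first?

My best bet is the generic acyl groups Rtotal, Rtotal2 and Rtotal3. Recon3D 3.01 needs them for phospholipids but cannot make them, and you closed the triglyceride sink supplying them. Reopening it would add carbon and energy that DMEM lacks.

First maximise a temporary demand for each biomass substrate, starting with the phospholipids, cardiolipin, sphingomyelin and cholesterol. If phospholipids are blocked, add a reversible cytosolic reaction pooling one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA (an assumed ratio) into four Rtotal-CoA. Make that interconvertible with Rtotal2-CoA and Rtotal3-CoA. Check that each donor can be made, minding the isomer since humans cannot synthesise linoleate. Confirm growth, and that no ATP or carbon appears with uptakes closed.

If lipids stay blocked, allow small uptakes, around 0.001 to 0.01 mmol/gDW/h, of serum components such as linoleate, linolenate and ethanolamine, then the blocked lipid itself if needed. If cysteine is blocked, check that DMEM's cystine is imported and reduced.

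Failing that, restore the original boundary bounds and close the extras in halves, sinks first, until you isolate what growth needs. Sinks and demands should stay open outwards during this, since a trapped by-product also stops growth. Whatever you add goes into every Huh7 comparison.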